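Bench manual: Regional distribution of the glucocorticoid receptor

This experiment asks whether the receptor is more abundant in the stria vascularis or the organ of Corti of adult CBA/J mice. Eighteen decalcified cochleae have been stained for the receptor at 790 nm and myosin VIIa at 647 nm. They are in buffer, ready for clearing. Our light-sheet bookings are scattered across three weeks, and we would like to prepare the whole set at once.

1. **Use ethyl cinnamate (ECi) for this schedule.** Its signal and background hold for several weeks. Dibenzyl ether preserves many dyes too, but after a week or two it leaves the stria glowing nonspecifically in both our channels, particularly 790 nm. That glow can surpass receptor staining and reverse our answer.
2. **Try one cochlea first,** because ECi leaves more strial pigment. If pigment hides the receptor, use the dibenzyl ether procedure separately for each booking, imaging within one week.
3. **Trim and embed in 1% low-melt agarose,** which holds the modiolus perpendicular to the optical path.
4. **Remove water with hourly changes of 20, 40, 60, 80 and 100% ethanol, followed by fresh absolute ethanol overnight.** Only invert occasionally, since rocking at any stage can tear the organ of Corti.
5. **Transfer straight into ECi for at least a night.** Store at room temperature, covered to protect the dyes.
6. **Image a primary-omitted cochlea at every booking.** The storage windows rest on qualitative evidence from one strain, so graph each region and channel over time. A brightening control stria means storage has run too long.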